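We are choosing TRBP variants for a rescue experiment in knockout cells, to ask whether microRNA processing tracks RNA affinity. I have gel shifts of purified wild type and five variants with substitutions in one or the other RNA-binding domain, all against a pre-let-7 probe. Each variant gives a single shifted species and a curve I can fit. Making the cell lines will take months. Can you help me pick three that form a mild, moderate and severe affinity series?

Hold off on choosing until you know the size of each variant's complex. Your experiment assumes that the variants differ only in affinity. However, TRBP self-associates, and a damaged binding domain can give a weaker but bigger complex, apparently a multimer, that still runs as one band. A processing defect could then reflect either change.

1. Repeat the shifts together with trace probe and subnanomolar to micromolar protein. Include dilute and concentrated wild type as markers, and flag variants that migrate more slowly.

2. Put most of your effort into gel filtration, since charge and shape can also move a band. Run every protein with RNA at a minimum of three protein concentrations bracketing its transition, and blot the fractions for TRBP. Constant size supports a defined complex, while growing size suggests multimerization.

3. Inject the hairpin alone, because RNA does not elute like a globular standard of equal mass. Inject each protein alone to learn whether it assembles without RNA. Treat copy numbers as estimates, and resolve doubtful ones by light scattering.

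4. Challenge preformed complexes with increasing unlabeled hairpin. A step down to a faster band suggests that surplus protein is redistributing. Going straight to free probe does not clear a variant, since stable oligomers can do that too.

5. For variants matching the wild-type stoichiometry, calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] and choose three well-spaced values. For the rest, record apparent Kd and size. Avidity could flatter their binding and sequestration could understate it, so they have no reliable place in the series. Cross-check the domains' roles with isolated domains or deletions confirmed to be monomeric.

If too few variants qualify, screen more before making lines. The evidence for multimerization comes from tagged, bacterially expressed protein in vitro, so check another preparation and buffer, and do not assume that the same assemblies form in cells.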